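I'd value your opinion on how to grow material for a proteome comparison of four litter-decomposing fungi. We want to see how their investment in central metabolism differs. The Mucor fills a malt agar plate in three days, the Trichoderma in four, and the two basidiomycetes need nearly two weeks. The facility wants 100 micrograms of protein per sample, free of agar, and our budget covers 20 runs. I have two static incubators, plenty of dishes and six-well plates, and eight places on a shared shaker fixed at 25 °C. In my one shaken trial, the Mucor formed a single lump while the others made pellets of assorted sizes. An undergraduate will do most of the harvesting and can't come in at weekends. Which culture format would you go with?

I'd grow them on cellophane over agar, using one defined medium at 25 °C. Mycelium peels off free of agar, and you can sample actively growing margins in all four, so growth stage confounds the comparison less.

Use boiled, autoclaved cellophane and five replicates per species, pooling about three plates each. Collect the outer 5 mm when colonies cover half to two thirds of the plate, and freeze immediately. Around 100 mg wet weight should suffice. Start the Mucor and Trichoderma on Monday for Wednesday and Thursday, and the basidiomycetes the previous week.

Pilot protein yield and peeling first, since Trichoderma and the basidiomycetes may digest cellophane. If so, use polycarbonate membranes for all four. Shallow static liquid in dishes is the fallback, though mats mix young and old hyphae. In liquid, mats can also exhaust their nitrogen while still expanding, so assay the spent broth for your nitrogen source and harvest all four with similar amounts left, perhaps half or more.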